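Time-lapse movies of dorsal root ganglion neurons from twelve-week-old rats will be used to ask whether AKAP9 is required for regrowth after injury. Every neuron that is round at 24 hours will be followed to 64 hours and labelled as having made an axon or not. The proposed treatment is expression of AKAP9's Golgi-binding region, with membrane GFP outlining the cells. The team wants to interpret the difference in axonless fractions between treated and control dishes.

To be seen initiating, a neuron must stay viable and then grow. Let s be the fraction staying viable and p their probability of initiating. Ignoring cells that grow before dying, apparent failure is F = 1 − sp.

We want p, but lowering s also raises F. The Golgi-binding fragment lowers s substantially over long recordings. Dividing by s does not rescue the experiment, because survivors may express too little fragment to displace AKAP9.

The treatment must therefore preserve survival while acting in time. CRISPR knockout delivered before plating is fast enough, lowering AKAP9 by 48 hours and blocking initiation through 64. Nucleofect BFP-marked Cas9 targeting AKAP9 with membrane GFP, using a non-targeting guide for controls. Film every 10–20 minutes, then estimate, blind and per rat:

p = initiating neurons ÷ viable, initially axonless neurons.

Verify that s matches controls. Because depletion is only thinly documented, also stain sister dishes at 48 hours. Keep the fragment for 24–36-hour assays, which help connect a whole-cell knockout effect to the Golgi.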